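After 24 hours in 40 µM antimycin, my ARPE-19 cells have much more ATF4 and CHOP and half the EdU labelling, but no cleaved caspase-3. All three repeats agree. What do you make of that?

That looks like an integrated stress response with slowed proliferation, a plausible result of complex III inhibition. CHOP can rise without apoptosis and doesn't by itself establish ER stress. I'd check the following, in order.

1. Titrate from 10 nM upwards against oxygen consumption. Your 40 µM far exceeds the usual blocking dose, so some effects could be off-target. Antimycin is a mixture, and high-dose arrest and ATF4/CHOP induction can vary by lot, though that's uncertain for ARPE-19. If your repeats shared a lot, compare two others and myxothiazol before crediting complex III.
2. Add 1 mM pyruvate, if absent, and 50 µg/mL uridine. Restored EdU would point to aspartate or pyrimidine shortage.
3. Add 200 nM ISRIB and blot for phospho-eIF2α and ATF4. If ATF4 falls but EdU stays low, the slowdown probably doesn't need this response.
4. Follow counts and propidium iodide uptake to 72 hours, including floating cells and a washout, to catch late or non-apoptotic death. Include staurosporine as a caspase-3 positive control.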